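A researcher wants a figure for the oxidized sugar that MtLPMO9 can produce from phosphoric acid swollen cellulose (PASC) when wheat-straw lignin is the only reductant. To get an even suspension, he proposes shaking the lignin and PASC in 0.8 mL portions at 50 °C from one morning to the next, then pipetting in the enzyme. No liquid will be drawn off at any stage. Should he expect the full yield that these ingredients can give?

He should expect less. For this combination, a warm day together before enzyme addition lowers the yield. Since labs have had mixed results, he should measure the difference himself, and the design follows from what makes up a reading.

The measured signal contains enzymatic product and background. For a held mixture, write

S(held) = P(held) + B(held).

Subtracting a blank that went through the same hold without ever receiving enzyme gives P(held). He wants P(fresh), the product obtained with no wait. Treating the two as equal assumes that keeping all the material also keeps its behavior unchanged. Yet product formation requires both a working donor and accessible cellulose. The hold might alter the lignin, or it might leave the donor intact while lignin coats the cellulose. The cause is unsettled, and a blank corrects for neither, since it contains no enzyme whose output could fall.

P(fresh) therefore needs its own reaction. Add unsoaked lignin and enzyme to PASC together, starting with 10 mg/mL lignin, 2% w/v PASC and 25 mg enzyme per gram of PASC. In 0.8 mL, that is 8 mg lignin, 16 mg PASC and 0.4 mg enzyme. With a matching blank,

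P(fresh) = S(fresh) − B(fresh).

Product also depends on amounts and reaction time. Give both versions the same composition and 24 hours at 50 °C and 1100 rpm, counted from enzyme addition. Tubes vary, so run each version in triplicate and calculate

D = mean P(fresh) − mean P(held).

A positive D beyond the replicate scatter is yield lost to the hold. Dividing D by mean P(fresh) gives the fraction lost.

He should take his figure from simultaneous addition, and use the day of premixing only if it proves to give an equal or greater yield.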